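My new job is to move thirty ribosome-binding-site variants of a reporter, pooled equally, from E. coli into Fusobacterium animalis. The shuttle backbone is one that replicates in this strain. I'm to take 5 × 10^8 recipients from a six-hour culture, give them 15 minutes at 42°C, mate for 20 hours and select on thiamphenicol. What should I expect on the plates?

I can drop the usual question of whether the plasmid will be maintained, since the backbone replicates here. What catches me is that I need many separate transfers, and my only aid is a stress known for helping other bacteria. Such tricks don't reliably carry between organisms, and without a real boost, a small input samples just part of a collection.

So I should calculate as though the cells were untreated. At 10^-8 to 10^-7 per recipient, I get 5 to 50 transconjugants. Thirty variants need 30 × ln(600), or about 190, for a 95% chance of a full set. I would almost certainly have gaps, and might blame them on expression level.

I couldn't have reasoned my way to the useful stress, since nobody knows why it works. In one F. animalis strain, ethanol gives about four times the efficiency, while this heat regimen gives no significant gain. I'll put the recipients alone in 12% ethanol for 15 minutes and wash them before they meet the donor. I'll also raise the input to 2 × 10^10 cells across several matings, which should reach 200 even at the low untreated rate. First I'll check survival and total colonies against untreated portions, and shorten the exposure if too many cells die.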